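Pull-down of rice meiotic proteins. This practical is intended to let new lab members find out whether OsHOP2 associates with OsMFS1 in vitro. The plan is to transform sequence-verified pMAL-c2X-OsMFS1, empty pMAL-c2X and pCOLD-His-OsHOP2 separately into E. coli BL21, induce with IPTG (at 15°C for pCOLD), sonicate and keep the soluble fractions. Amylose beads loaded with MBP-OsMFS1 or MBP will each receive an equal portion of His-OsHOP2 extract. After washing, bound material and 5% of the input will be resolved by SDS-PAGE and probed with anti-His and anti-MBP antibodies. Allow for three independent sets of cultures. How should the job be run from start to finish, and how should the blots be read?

Grow each strain to an OD600 of about 0.5. Induce the pMAL cultures with roughly 0.3 mM IPTG for three hours, and the chilled pCOLD culture overnight at 15°C. Sonicate on ice, clarify, and confirm soluble expression. Load amylose beads with comparable molar amounts of MBP-OsMFS1 or MBP, then wash. Reserve the input sample, add equal portions of His-OsHOP2 extract, and rotate for two hours at 4°C. Wash four or five times, boil in sample buffer, and blot. Repeat with the other two culture sets.

Could OsHOP2 simply stick to MBP or the resin? The MBP control contains both and receives the same extract and washes, so such sticking would show there too. Anti-MBP confirms comparable bait loading, while the input confirms that OsHOP2 was present and intact.

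Similar His signals in both pull-downs indicate background binding, and no signal means no association was detected under these conditions. A His-OsHOP2 band recovered with MBP-OsMFS1 in all three experiments, but faint or absent with MBP, shows that the proteins associate in vitro.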